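Anyone watching a mouse take short, wide steps would assume that it is weak. Yet among mice with spinal cord compression, the group that walks worse can be better at swimming and balancing. Pain probably makes them tread cautiously, and the gait score counts caution as weakness.

Brain imaging has a comparable trap. Estimates of how readily activity passes between neurons come out too low when a slow camera follows only a small set of cells. Animals with fewer recorded cells then seem physiologically different. Each measure has a second input, and groups unequal in that input are misjudged.

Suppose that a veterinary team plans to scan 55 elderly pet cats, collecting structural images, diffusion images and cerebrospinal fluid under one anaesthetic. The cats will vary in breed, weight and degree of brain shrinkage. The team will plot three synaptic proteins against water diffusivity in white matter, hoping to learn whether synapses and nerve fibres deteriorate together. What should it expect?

These subjects differ in a way that could reach both axes of the plot, and that alone can draw a convincing line. Where the mice had pain and the recordings had cell counts, the cats have ventricles, the fluid-filled cavities that widen as brains shrink. In people, large ones may dilute proteins and make adjacent tissue look more watery. If cats follow suit, expect lower protein with higher diffusivity, even without the hoped-for connection.

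Keeping only strongly fibre-like voxels, or correcting for white matter volume, would not exclude this. The team should calculate how much larger each cat's ventricles are than its intracranial volume predicts, then repeat the analysis with that value included, for each protein and region. Both slopes should be published with confidence intervals. Unlike a cell count, enlargement is partly a sign of disease, so a slope that collapses should be reported as inseparable from it, and one that holds as independent of ventricle size.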